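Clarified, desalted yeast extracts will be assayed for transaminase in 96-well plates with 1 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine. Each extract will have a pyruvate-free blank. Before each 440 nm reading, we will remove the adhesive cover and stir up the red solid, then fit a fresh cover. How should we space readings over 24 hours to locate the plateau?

Background color from the extracts is the obvious worry, but the matched blanks account for it.

The schedule matters less than the attempt to measure an accumulating solid as though it were dissolved. Particles cloud the light path and lodge on surfaces. Your suspension will be only roughly quantitative, and red material discarded on covers will lower later points, possibly suggesting an early plateau.

With purified enzyme, inverted shaking gathers this solid on the adhesive as a transparent, measurable layer. Extract components might hinder that, so test it as follows.

1. Seal 200 µL reactions with clear adhesive PCR film and read a baseline.
2. Shake film side down at 600 rpm, with liquid against the adhesive.
3. Include 0.1–1.0 mM pyruvate standards, driven to completion by purified transaminase, with and without extract. Their slopes should agree.
4. Read hourly at first and less often later, always turning the plate upright, measuring through the same film and inverting again.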